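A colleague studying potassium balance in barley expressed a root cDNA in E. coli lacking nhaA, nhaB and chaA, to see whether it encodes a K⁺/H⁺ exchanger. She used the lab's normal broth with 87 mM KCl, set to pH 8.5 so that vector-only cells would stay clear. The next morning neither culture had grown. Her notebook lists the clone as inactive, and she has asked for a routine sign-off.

Repeat this without added KCl at pH 8.0, buffered with HEPES–Tris, and measure OD600 after 24 hours. Supplemental potassium lets vector-only cells grow at pH 8.0, and the pH 8.5 needed to stop them can defeat real exchangers as well. An overnight reading may also miss slow rescue. "Inactive" is therefore premature. Require a known K⁺/H⁺ antiporter to grow and the vector to fail. These conditions are not established for plant proteins, so if the clone remains negative, compare it with the vector at pH 8.0 with 87 mM KCl too.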